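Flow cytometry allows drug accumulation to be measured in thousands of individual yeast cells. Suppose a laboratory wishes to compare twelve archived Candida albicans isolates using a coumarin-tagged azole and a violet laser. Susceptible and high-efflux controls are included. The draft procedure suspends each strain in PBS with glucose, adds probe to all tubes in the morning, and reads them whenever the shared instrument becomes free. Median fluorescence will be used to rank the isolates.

The loading liquid supplies energy but cannot sustain growth. PBS with glucose distinguishes strains stained with rhodamine 6G, yet a coumarin azole may label neither control in it. Changing the detector does not change what the cells accumulate, and the ranking could largely reflect autofluorescence.

Load in rich medium. Give each overnight culture a 1:50 dilution in YPAD and two hours of shaking at 30 °C. Introduce the probe at 1 µM, continue for two hours, wash in PBS and read promptly. Subtract each strain's unstained median, and accept low values only when the susceptible control is clearly positive.

The open-ended wait must also go. The probe remains an antifungal, and extended contact can accelerate its uptake, probably by injuring membranes. Establish a time course, choose an interval before the signal turns sharply upward, and stagger additions so that all tubes receive equal exposure.

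These conditions rest on limited microscopy evidence. Confirm them on the cytometer by loading both controls in YPAD, plain PBS and PBS with 2% glucose.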